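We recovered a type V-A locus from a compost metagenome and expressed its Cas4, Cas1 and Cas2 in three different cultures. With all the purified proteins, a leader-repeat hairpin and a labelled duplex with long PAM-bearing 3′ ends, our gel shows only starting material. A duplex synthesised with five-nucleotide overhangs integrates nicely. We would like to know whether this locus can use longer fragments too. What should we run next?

This pattern arises when the integrase works but the long ends never get shortened. Your synthetic short ends bypass Cas4, while the long ones depend on it, and type V-A Cas1 can inhibit Cas4 when separately purified stocks are mixed.

Split the reaction in two. Treat about 10 nM duplex with roughly 5 µM Cas4 for 30 minutes at 18 °C in magnesium buffer containing 1 mM DTT. Afterwards, supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and continue for 30 minutes at 30 °C. Finish with EDTA and proteinase K. Adjust the Cas4 dose and time so that shortened DNA survives, since the free enzyme can degrade it entirely.

Support for this comes from a single system, so keep your original mixture and a no-Cas4 tube alongside. Check cleavage with and without Cas1 to tell inhibition from an inactive stock, and include a catalytic mutant. Do not count on manganese or 37 °C as a fix, as neither has been tested. Purifying the three proteins together after co-expression is the other option.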